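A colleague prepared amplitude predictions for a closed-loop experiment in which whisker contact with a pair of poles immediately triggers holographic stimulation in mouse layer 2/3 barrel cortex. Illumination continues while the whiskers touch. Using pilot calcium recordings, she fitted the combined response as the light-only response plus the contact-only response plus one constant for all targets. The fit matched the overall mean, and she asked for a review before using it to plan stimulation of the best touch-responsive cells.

The constant should not be carried over to those cells. Most targets in a mixed ensemble are untuned, so they dominate the fit. During whisker input, untuned and ipsilateral-preferring neurons tend to miss the additive prediction by around 0.1 ΔF/F, while well-driven contralateral neurons roughly meet it. A negative offset shared by everyone would understate her chosen cells by that entire offset and could prompt needless increases in laser power.

She should refit as follows.

1. Label cells using independent single-pole trials. ROC area between sides gives preference, and 2 × AUC − 1, using the contact-versus-blank ROC area, gives responsiveness.
2. Interleave contact, light, combined and blank trials, keeping contact strength comparable.
3. Calculate light plus contact minus combined separately for each class and session.
4. Plan on the plain sum for well-driven contralateral cells, and subtract the measured deficits for the rest.

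Evidence for the size of the deficit under self-generated contact is lacking. Before fixing the settings, she should confirm that it shrinks towards zero among her most responsive neurons.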